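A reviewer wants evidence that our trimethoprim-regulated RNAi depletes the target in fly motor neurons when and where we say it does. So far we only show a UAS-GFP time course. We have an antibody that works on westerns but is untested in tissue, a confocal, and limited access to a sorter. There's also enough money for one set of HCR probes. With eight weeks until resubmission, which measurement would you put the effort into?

I'd put the effort into HCR for the target mRNA in labeled motor neurons, because it answers both when and where. Westerns dilute motor neurons among other cells, and sorting so few cells is a gamble with limited access.

Order the probes now, ideally 20 or more pairs, excluding the hairpin region. Spend weeks two and three optimizing, then sample before induction, at phenotype onset and at one later point. Include uninduced siblings and a control hairpin, with six to eight nerve cords per group. Identify the cells with a Gal4-independent marker, since UAS-GFP should be off at baseline.

Compare with the control hairpin before induction too, since RNAi can leak while GFP looks off. If you rear Gal80-DD flies at 25°C for adult induction, repression may be partial, so start a backup cross now on 1 mM trimethoprim at 18°C, moving to plain food at 25°C at eclosion.

Measure cytoplasmic signal blind at fixed confocal settings, as nuclear transcription foci can persist despite RNAi. Use neighboring cells to show specificity, and treat each animal as one replicate.

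While the probes ship, try the antibody on control and knockdown tissue at about 1:100 and 1:500. If staining disappears specifically in knockdown motor neurons, make that your main figure, since protein loss is stronger evidence. Otherwise, describe the result as transcript depletion. Book one sorter slot around week five for qPCR in case both fail.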